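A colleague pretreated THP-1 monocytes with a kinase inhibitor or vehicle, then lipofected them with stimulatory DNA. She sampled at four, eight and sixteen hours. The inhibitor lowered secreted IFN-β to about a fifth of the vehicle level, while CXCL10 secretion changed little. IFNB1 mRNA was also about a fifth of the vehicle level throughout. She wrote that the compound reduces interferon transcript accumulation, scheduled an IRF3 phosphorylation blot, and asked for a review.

Her interpretation is sound. Preserved CXCL10 can mislead when interferon protein falls but its mRNA holds steady, as in monocytes transfected with certain G-rich DNAs. CXCL10 can escape a global translational shutdown, so that pattern calls for measuring translation directly. Here, however, the transcript falls as much as the protein throughout the time course, leaving no missing protein to explain. She should go ahead with the IRF3 blot, comparing phosphorylated with total IRF3 in vehicle and inhibitor samples, alongside her routine viability check. Polysome gradients are unnecessary for this conclusion.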